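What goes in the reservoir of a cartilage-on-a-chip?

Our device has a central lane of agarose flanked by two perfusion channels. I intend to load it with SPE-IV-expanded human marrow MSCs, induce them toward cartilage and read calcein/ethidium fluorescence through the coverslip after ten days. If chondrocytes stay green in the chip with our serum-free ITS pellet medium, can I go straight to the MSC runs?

Commissioning a chip with chondrocytes and pellet medium is common, but it can hide a problem specific to your cells. Chondrocytes seem to manage in agarose with that medium, whereas SPE-IV-expanded marrow MSCs die, despite differentiating in it as pellets.

In agarose disks, adding 5% SPE-IV from embedding keeps day-10 viability good without preventing differentiation. Your chip adds flow, so confirm the benefit by staining a few intact chips from one cell batch, with and without it, on day 10. For the main runs, prime the channels and fill the reservoirs with medium containing 5% SPE-IV.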